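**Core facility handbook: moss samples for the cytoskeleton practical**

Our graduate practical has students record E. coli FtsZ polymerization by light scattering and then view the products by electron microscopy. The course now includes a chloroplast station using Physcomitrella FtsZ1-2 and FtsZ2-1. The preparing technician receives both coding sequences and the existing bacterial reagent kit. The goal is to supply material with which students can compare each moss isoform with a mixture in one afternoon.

1. **Make a separate alkaline reagent kit.** This matters most. The moss proteins aggregate in neutral buffers and precipitate with added salt, producing scattering that students could mistake for assembly. Bacterial, Arabidopsis and stroma-like recipes are therefore unsuitable templates. Adjust pH with KOH, as sodium lowers activity. Leave the bacterial station unchanged.
2. **Express cleavable N-terminal His₆-SUMO fusions.** Omit the first 86 residues of FtsZ1-2 and the first 42 of FtsZ2-1, which are predicted transit peptides. Autoinduce at 22–25 °C.
3. **Protect the protein from lysis onward.** Use 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, supplemented with 0.5 mM GDP during cleavage. Glycerol and GDP are stabilizers.
4. **Test the dialysis buffer on aliquots.** Compare pH 9.5/150 mM KCl with pH 10.5/50 mM KCl by centrifuging and measuring soluble protein. Keep the better one for each isoform, because their preferences are poorly documented.
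5. **Supply the reaction buffer: 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.** It supports both isoforms, separately or mixed, although it is not a proven optimum.
6. **Rehearse the measurement.** Monitor 7.5 µM protein at 350 nm and 25 °C, with and without 5 mM GTP. A delay is normal for either isoform alone. Do not lower pH or add potassium to shorten it, or protein will precipitate. Turnover is slow, so the signal should persist for ten minutes.
7. **Inspect both reactions.** At 5–10 minutes, apply the glycerol-containing samples to grids for 30 seconds, rinse three times in water, and stain with 2% uranyl acetate. Only the GTP sample should contain filaments.
8. **Match total protein.** Mix 3.75 µM of each isoform so that extra protein cannot masquerade as synergy. Remind students that kinetics at pH 10 need not match those in chloroplasts.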